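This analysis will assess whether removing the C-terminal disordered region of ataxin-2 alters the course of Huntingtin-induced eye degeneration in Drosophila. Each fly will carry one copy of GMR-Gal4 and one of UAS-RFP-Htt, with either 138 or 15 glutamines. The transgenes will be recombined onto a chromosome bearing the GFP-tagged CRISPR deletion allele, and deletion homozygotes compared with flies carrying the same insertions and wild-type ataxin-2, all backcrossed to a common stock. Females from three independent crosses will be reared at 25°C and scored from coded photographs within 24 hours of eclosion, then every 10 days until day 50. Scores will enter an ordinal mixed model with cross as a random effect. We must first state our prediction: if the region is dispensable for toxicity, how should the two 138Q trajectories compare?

The prediction depends on whether the two 138Q groups receive the same insult. Recombination could bring in linked modifiers of expression, or the deletion could itself alter translation, so that less Huntingtin would look like protection. However, both groups carry single copies of the same insertions at the same temperature, and backcrossing removes most background differences. Recombination does not move the insertions from their genomic sites. It would probably take a substantial, sustained change in dose to shift a coarse eye score, and nothing here suggests one. Comparing RFP-Htt in larval eye discs, before cell loss, would be useful if the curves separate.

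The deletion allele, including its GFP tag, might also affect ageing eyes independently of expanded Huntingtin. Your 15Q groups would reveal any effect large enough to matter, so the design already covers this.

If the region is dispensable, the two 138Q trajectories should therefore coincide within sampling error, with similar scores at eclosion and similar worsening through day 50. Both should diverge from their 15Q counterparts, which should remain near baseline. In the model, the deletion effect and its interaction with age should be near zero among 138Q flies, with intervals narrow enough to exclude the difference you would consider meaningful. Delayed or milder degeneration in deletion homozygotes would count against dispensability and suggest that the region promotes toxicity, while faster degeneration would suggest that it protects.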